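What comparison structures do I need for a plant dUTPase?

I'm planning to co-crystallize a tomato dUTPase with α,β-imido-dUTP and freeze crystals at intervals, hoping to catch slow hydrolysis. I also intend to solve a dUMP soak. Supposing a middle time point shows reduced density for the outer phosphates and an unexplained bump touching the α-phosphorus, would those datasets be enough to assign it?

Best answer: They might be, but put some co-crystals aside now. In Mason-Pfizer monkey virus dUTPase with your analogue, soaked dUMP fails to cover just such a bump, while dUMP in co-crystals aged to completion covers it. The phosphate positions differ by around 1.5 Å plus a rotation. That behaviour is established only for that pair, so treat it as a starting point for tomato and check it this way.

1. Overlay your soak on the partly reacted structure. If the leaving group is weak and a dUMP oxygen already falls in the bump, the soak is a suitable reference and you can skip to step 6.
2. If the bump stays empty, turn to the spare co-crystals, grown under identical conditions. Premixing with natural dUTP is a poor shortcut, because in the viral enzyme it just reproduces the soak.
3. Let the spares finish reacting. The viral enzyme needs over 4 days, but yours may differ, so track the solution by phosphorus-31 NMR or a drop assay.
4. Solve one and verify that its omit maps lack the β- and γ-phosphates. Surplus analogue can leave substrate in a crystal even after a long wait.
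5. Overlay this product and look for an oxygen in the bump. This is the test of whether the approach carries over to your protein.
6. Using whichever product pose fills the bump, refine two ligands. Give substrate the leaving group's occupancy, q, and product 1 − q. If neither pose fills it, leave the peak unassigned for now.

Don't be persuaded by a good pentacovalent fit, since that model and a suitable mixture can cover the bump about equally well. Outer phosphates that are weaker than the α-phosphate favour the mixture. Set up the spare drops with your first tray, and test substrate plus product before proposing an intermediate.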